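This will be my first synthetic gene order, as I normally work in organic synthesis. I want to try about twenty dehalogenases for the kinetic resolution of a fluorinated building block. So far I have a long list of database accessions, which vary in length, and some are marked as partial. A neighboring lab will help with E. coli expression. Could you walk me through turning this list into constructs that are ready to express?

Order the genes already cloned and sequence verified in an expression vector.

1. Download the protein sequences, replacing partial entries with complete versions or dropping them.
2. Align each family separately with a characterized member, rejecting truncations and missing catalytic residues. Expect roughly 230 residues for L-2-haloacid dehalogenases and 300 for fluoroacetate dehalogenases. Keep the C-terminal tails of L-2-haloacid dehalogenases even where they align poorly, since they can affect defluorination.
3. Choose twenty diverse candidates, including a known defluorinase as a control, and remove signal peptides flagged by SignalP.
4. Request E. coli codon optimization and cloning into pET-28a with an in-frame N-terminal His tag and a stop codon.
5. Have your neighbors check the maps before ordering, then express in BL21(DE3), starting with 0.2 mM IPTG overnight at 18 °C.

Get empty vector too, so you can measure background reaction when screening lysates by fluorine NMR.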